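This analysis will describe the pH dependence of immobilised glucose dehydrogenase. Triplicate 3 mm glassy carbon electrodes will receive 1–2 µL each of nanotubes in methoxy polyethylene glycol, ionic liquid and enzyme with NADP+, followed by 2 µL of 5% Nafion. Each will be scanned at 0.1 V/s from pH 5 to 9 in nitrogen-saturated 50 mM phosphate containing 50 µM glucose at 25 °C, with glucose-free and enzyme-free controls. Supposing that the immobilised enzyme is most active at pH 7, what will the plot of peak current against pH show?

The signal arises in two steps. The enzyme oxidises glucose while reducing NADP+, and the nanotube surface reoxidises the resulting NADPH. With glucose, temperature, loading and scan rate fixed, the glucose-dependent peak should follow the rate at which the enzyme supplies NADPH.

One concern is that repeated sweeps could wear the coating or release cofactor, confounding pH with measurement order. To move the maximum, the loss between neighbouring measurements would have to exceed the real activity difference between them, plausibly some tens of percent per pH unit as a rough estimate. A short series at 0.1 V/s involves only minutes of polarisation, and the Nafion overlayer helps retain the film. Modest drift is more likely, and in an ascending series it would lower the alkaline side slightly without removing the maximum. A final return to pH 7 would show any cumulative loss, including alkaline damage to the enzyme.

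A second concern is that pH affects the measurement itself. The NADPH oxidation potential and the background from nanotube surface groups can both shift, and phosphate buffers weakly at pH 5 and 9. However, reading each peak at its own potential and subtracting the matching glucose-free scan handles most of this, while turnover of 50 µM glucose produces little acid. If glucose transport partly limits the current, the top of the curve will be broader, but the current will still fall where enzyme activity becomes limiting.

The plot should therefore be roughly bell-shaped, with background-corrected anodic peak current rising from pH 5 to a maximum at about pH 7 and declining towards pH 9. The two sides need not be symmetrical, and enzyme-free electrodes should show no comparable glucose-dependent maximum. The curve describes the apparent pH dependence of the enzyme in this film.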